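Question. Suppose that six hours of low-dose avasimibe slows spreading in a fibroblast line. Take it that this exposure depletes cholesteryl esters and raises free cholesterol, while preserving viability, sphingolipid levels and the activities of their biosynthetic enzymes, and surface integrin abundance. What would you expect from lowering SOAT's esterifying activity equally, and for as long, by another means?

Model answer. Predicting from a drug to its target fails when the drug produces the phenotype through some other enzyme. Avasimibe invites this concern because, in activated human CD4+ T cells, it also suppresses glucosylceramide synthase, increasing membrane ceramide and decreasing hexosylceramide. Attribution in those cells requires measuring both lipids and comparing the synthase-sparing SOAT inhibitor pactimibe with the selective synthase inhibitor eliglustat.

For that explanation to work, however, the synthase must actually slow. Here, sphingolipids and the activities that make them are preserved in the relevant cells, at the relevant dose and time. No further synthase controls are called for, and the ordinary working interpretation stands. I would expect an equivalent reduction in SOAT activity to slow spreading too.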